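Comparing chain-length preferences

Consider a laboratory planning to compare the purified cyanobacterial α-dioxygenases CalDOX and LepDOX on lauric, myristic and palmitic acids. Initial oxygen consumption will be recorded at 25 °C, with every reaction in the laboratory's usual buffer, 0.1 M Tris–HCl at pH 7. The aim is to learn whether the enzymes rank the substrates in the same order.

Buffer choice causes trouble for these purified enzymes in 0.1 M sodium phosphate or Davies universal buffer, both of which greatly lower their activity. Here the buffer is Tris–HCl at pH 7. Both enzymes work well in it and every sample shares it, so no buffer change or extra test is needed.

Hold fatty acid and detergent concentrations constant, measure replicate initial slopes and subtract enzyme-free blanks. Divide each rate by the amount of enzyme added, and rank the substrates for each enzyme as planned.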